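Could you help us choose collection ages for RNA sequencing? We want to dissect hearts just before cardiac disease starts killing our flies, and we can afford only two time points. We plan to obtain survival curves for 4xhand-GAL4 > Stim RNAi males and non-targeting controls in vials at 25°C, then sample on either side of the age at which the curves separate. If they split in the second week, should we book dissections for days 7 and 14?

First, remove the wings from knockdown and control males on the day of eclosion, before collecting any survival data. This knockdown leaves many flies with blistered or torn wings, and carrying them causes much of the early death, so intact curves could time your sequencing to wing-related losses. Expect clipping to erase over half the lifespan deficit. Run clipped tinC-GAL4 knockdowns and controls too, since what remains needs a second driver before you call it cardiac. Then book dissections of clipped males around the ages at which the clipped curves separate from their controls.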